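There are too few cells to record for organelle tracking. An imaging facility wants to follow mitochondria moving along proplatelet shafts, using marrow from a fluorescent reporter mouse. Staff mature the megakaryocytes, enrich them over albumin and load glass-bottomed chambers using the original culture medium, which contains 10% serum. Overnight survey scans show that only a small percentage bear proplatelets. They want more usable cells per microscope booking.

Most people would first seed more cells. That uses extra marrow while leaving the cells in serum, which reduces the share that extend. Proplatelets emerge almost entirely during G1, and taking serum away after maturation appears to pause cells there. The most useful adjustment is therefore the medium that goes into the chamber.

1. Allow three to four days of maturation in DMEM containing 10% serum, thrombopoietin at 50 ng/mL and hirudin at 100 U/mL. The cells must cycle during this period to build ploidy.
2. Enrich on the albumin gradient, wash gently in medium lacking serum, and load the chambers straight away in warm, serum-free DMEM. Marrow cells respond even if their customary hirudin is omitted.
3. Scan every hour for 24 hours. Express proplatelet-bearing megakaryocytes as a percentage of all megakaryocytes, and mark positions for tracking.
4. Count total and viable cells, since a percentage raised by cell loss provides no extra movies. Stain a spare chamber to confirm tubulin-rich, beaded processes.
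5. Check the response in fixed samples. Cyclin D1 should stain more strongly at three hours, and pericentrin should reveal centrosome clusters in more cells at four hours. Do not wait for Ki67 to disappear, as it can increase.

Pilot this before booking long sessions, because it derives from one laboratory and has had mixed success in others. Run both media on a minimum of three independent preparations with matched thrombopoietin. Its contribution after enrichment is unresolved, so vary it, and hirudin, in extra serum-free chambers.

Continue to record some cells in serum. Starvation yields more tips of smaller size, so do not assume that transport is unchanged. Where tracking must be done in serum, compare 50 nM palbociclib, which inhibits CDK4/6, with vehicle. There is no established reason to combine the drug with starvation.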